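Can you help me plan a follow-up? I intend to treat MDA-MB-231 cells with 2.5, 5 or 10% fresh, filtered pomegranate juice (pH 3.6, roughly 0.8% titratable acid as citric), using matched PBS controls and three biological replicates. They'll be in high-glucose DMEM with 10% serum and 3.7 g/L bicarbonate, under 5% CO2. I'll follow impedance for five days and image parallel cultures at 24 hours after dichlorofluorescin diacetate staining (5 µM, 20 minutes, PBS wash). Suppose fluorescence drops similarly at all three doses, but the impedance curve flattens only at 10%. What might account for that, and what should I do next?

Acidity is worth checking first. At 10%, your juice adds roughly 12 milliequivalents of acid per litre against about 40 mM bicarbonate. After CO2 equilibration, pH should fall only from roughly 7.6 to 7.45, too little to stop growth. Lower doses shift it even less, so pH also poorly explains their equal fluorescence drop.

The probe may simply have reached its floor by 2.5%, through oxidant scavenging or reduced loading or quenching. Meanwhile, polyphenols can oxidise in DMEM and generate peroxide, potentially enough at 10% to inhibit growth, especially without pyruvate. A 24-hour image could miss that early exposure. Impedance also responds to attachment and spreading, so flattening need not mean arrest.

The likeliest reading is that the probe response saturates at low doses, while a separate effect on growth or adhesion needs more juice. Lower oxidant signal alone does not explain the flat curve. Next, measure cell counts, death and EdU incorporation at 5% and 10%, with and without catalase, and include a sugar-matched osmotic control. Rescue by catalase would implicate peroxide in the medium. Extend the fluorescence series below 2.5%, check quenching with an oxidation-insensitive fluorescein dye, and confirm the equilibrated pH once.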